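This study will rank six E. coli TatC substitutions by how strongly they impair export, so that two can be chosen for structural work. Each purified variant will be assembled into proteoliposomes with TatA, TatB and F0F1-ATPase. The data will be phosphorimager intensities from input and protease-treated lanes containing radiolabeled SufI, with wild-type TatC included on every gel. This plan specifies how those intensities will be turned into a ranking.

A protected band arises when precursor reaches the membrane, engages Tat and crosses into a sealed vesicle. The first event appears to depend on the glycolipid MPIase, which ordinary reconstitution fails to supply adequately, even from active membrane extracts. Without supplementation, wild type will sit near background and the ranking will reflect noise. Only supplemented preparations will therefore be ranked.

For each preparation, 13 mg of E. coli polar lipids will be sonicated at 20 mg/mL in 50 mM HEPES-KOH (pH 7.5) and 1 mM dithiothreitol. Solubilization in 5% octyl glucoside (15 minutes, on ice) will precede stirring with 200 mg of Bio-Beads SM-2 (30 minutes, 4°C). We will add 1 µM F0F1 and 100 µg of each Tat subunit, mix for at least three hours at 4°C, discard the beads and centrifuge (170,000 × g, one hour).

One donor liposome batch will serve all variants. Its required content is the target divided by its share of phospholipid, so purified E. coli MPIase and dioleoylglycerol will each be present at 5% / 0.2 = 25%. Proteoliposomes and donors will be combined 4:1, frozen, thawed and sonicated three times, and extruded (0.4 µm).

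Reactions will contain SufI, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system (45 minutes, 37°C). Proteinase K treatment (0.5 mg/mL, 20 minutes, 25°C) and trichloroacetic acid precipitation will follow.

Activity equals (protected precursor + protected mature protein) / input, adjusted for loading. Cleavage may be absent, so counting mature protein alone could make functional variants look dead. Variants will be ordered by activity relative to wild type.

Ranking will proceed only if wild type clearly exceeds the diacylglycerol-only, Tat-free, F0F1-free, protonophore, detergent and twin-lysine controls. This also checks the MPIase requirement, which comes from a single laboratory. Because signals will be low, variants separated by less than the variation between preparations will be tied.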